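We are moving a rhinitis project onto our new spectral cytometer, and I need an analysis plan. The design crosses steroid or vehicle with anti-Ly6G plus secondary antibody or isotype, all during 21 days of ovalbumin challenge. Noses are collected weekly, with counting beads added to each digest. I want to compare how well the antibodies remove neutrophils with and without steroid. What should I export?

Export Siglec-F+ and Siglec-F− neutrophils as separate populations for every mouse. Prolonged antibody treatment may remove the positive cells more reliably, so two arms with matching totals could retain quite different cells.

To obtain those populations, label blood leukocytes with intravenous anti-CD45 shortly before harvest. Stain Siglec-F on the surface and Ly6G intracellularly, because the treatment blocks surface detection. After unmixing, select live CD11b+ Ly6G+ singlets without the blood label, then place the Siglec-F boundary using a fluorescence-minus-one tube. Avoid exclusion gates based on Siglec-F or CD11c, which would discard some neutrophils.

Convert events to absolute numbers with your beads. Each week, calculate each subset's percentage loss as 100 × (1 − T/C), where T is its mean count under anti-Ly6G and C is its mean in isotype mice given the same steroid or vehicle. Tabulate these losses with confidence intervals beside counts, frequencies and totals.

The pattern has not appeared in every laboratory. Check its direction and size in your vehicle arms before asking whether steroid changes it.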